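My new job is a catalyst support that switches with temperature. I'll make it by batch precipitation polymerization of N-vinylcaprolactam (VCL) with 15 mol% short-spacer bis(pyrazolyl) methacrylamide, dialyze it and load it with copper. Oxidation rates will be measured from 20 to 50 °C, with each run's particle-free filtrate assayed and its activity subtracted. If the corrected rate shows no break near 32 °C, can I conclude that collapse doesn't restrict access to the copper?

Most people would ask about leached copper, but the filtrate correction accounts for that. What bothers me is that binding and switching come from separate ingredients, competing at different speeds to enter one product. The winner of such a race can shut the loser out, leaving a material that does one job convincingly and cannot do the other.

Here the ligand monomer wins, and probably makes the growing chains too hydrophobic to admit VCL. I might declare collapse harmless when nothing had collapsed. With pyrazoles near the backbone, a 15 mol% batch feed can give uniform particles of almost pure comonomer, and having two pyrazoles increases the enrichment.

So before adding copper, I'll measure composition by proton NMR with an internal standard and compare sizes at 20 and 50 °C. If poly(VCL) is missing and the size is flat, I'll remake the support with a long-spacer pyrazole methacrylate, which follows its feed at 5–15 mol%, and confirm that it still shrinks once loaded.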